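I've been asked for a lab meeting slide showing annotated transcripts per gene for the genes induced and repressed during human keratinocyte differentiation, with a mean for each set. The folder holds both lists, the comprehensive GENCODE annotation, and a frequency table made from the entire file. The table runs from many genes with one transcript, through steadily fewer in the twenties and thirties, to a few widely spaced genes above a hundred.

Reading the top end of that table comes first, since it decides whether I can average the counts as they stand. Trouble arises when an annotation stops dead at a low or round number, as Ensembl's release 112 for Atlantic salmon does at ten. The last value may then mean "at least this many", and those genes need separate handling. This table thins gradually into isolated high values, so there is no such ceiling. I'll keep every gene, draw the two histograms and calculate ordinary means, with the axis labelled "annotated transcripts per gene".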